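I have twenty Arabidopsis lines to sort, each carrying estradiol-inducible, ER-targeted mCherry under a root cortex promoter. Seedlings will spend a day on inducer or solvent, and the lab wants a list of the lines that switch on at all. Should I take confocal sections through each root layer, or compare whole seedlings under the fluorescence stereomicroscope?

I would be trusting a durable label after a day in which it could stray from its intended form. Such labels can mislead, as when GFP keeps fungal nuclei bright after the transcription factor it tagged has been degraded. Here, the construct can yield free mCherry that moves into adjacent layers, filling nuclei and cytoplasm and looking like weak expression.

That may well happen, but it only misleads someone asking which cells express. Any mCherry in a seedling was made by that seedling, so movement cannot turn a dead line into a responsive one.

I'll use the stereomicroscope, keep the exposure constant, and list the lines that are clearly brighter on estradiol than on solvent.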